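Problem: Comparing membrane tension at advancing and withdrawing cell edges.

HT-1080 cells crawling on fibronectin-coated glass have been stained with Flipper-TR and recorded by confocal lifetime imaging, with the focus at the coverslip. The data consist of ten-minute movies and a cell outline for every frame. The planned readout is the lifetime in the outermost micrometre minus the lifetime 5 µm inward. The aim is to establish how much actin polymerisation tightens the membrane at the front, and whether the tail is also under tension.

Judge protrusive tension from the slope beyond the outer 1–2 µm, using actin-arrested cells as the baseline. On glass, adhered membrane reads about 0.25 ns shorter than free membrane. At the outline, the optical slice includes free membrane curving upward, which best explains a rim of high lifetime that persists without actin dynamics. Your planned subtraction would count this rim as protrusive tension and make the tail look tense too.

1. Record a plane about 3 µm above the bottom one. Segment the upper plasma membrane and measure your own top-bottom difference.
2. Sort edge sectors by velocity into advancing (above +0.2 µm/min), retracting (below −0.2 µm/min) and quiet.
3. Bin lifetime by distance d from the outline, to at least 10 µm where possible. A reference at 5 µm still sits inside a protrusion's gradient.
4. Repeat in cells arrested with 8 µM jasplakinolide, 5 µM latrunculin B and 20 µM Y-27632. The rim ends where their profile flattens.
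5. Calculate Δτ(d) = τ_untreated(d) − τ_arrested(d). Match cell shapes, ideally with micropatterns, where this subtraction is established.
6. Compare the classes by slope and absolute lifetime beyond the rim. If you have no matched control, omit the outer 2 µm from the fits.

Expect a roughly linear decline over about 10 µm behind advancing edges, weaker in slow cells. Retracting edges should drop to a plateau and average about 0.15–0.3 ns below protrusions. Quiet edges probably show mainly the rim, but this is an inference, and ruffling ones can keep a longer gradient, so inspect your movies.

To check the interpretation, confirm that arrest removes the long slope while sparing the rim and the top-bottom difference. Arp2/3 inhibition with 85 µM CK-666 should lower lifetime and weaken the gradient. Report nanoseconds unless you have calibrated this cell type, because lipid composition also affects lifetime.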